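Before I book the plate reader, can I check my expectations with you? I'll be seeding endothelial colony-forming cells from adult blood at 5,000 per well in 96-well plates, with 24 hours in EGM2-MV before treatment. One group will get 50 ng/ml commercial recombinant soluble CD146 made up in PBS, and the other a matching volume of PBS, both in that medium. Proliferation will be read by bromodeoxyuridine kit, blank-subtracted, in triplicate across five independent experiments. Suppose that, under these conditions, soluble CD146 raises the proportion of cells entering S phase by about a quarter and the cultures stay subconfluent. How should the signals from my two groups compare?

The bromodeoxyuridine signal reflects the total labelled DNA in a well, which depends on the number of cells, the fraction replicating during labelling, and the incorporation per replicating cell. Both groups start with the same seeding, medium and PBS dilution, and neither becomes contact inhibited. A quarter more cells entering S phase should therefore give about a quarter more labelled DNA. The growth factors in EGM2-MV could limit the room for stimulation, but the stated effect already applies to that medium.

One unmatched factor is whatever accompanies the recombinant protein, particularly endotoxin. At a typical specification of under 1 EU per microgram, 50 ng/ml contributes under 0.05 EU/ml, or roughly 5 pg/ml. That is unlikely to shift endothelial proliferation by anything approaching 25%.

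Cell number may also stop cancelling, because treated cells that complete extra divisions leave more cells to be labelled. Over roughly a day this should add little, perhaps up to a tenth, although several days of treatment would widen the gap further.

Finally, any nonspecific antibody binding left after blank subtraction adds to both groups and does not cancel in a ratio. If it made up a tenth of the control reading, however, 1.25 would only fall to about 1.23. It would have to equal the specific control signal to halve the apparent effect, which is unlikely in actively growing cultures.

The soluble CD146 wells should therefore read about 1.25 times the PBS wells, with substrate development kept in the kit's linear range. For example, a blank-subtracted control absorbance of 0.80 would correspond to about 1.00 with treatment. The comparison is sound as planned.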